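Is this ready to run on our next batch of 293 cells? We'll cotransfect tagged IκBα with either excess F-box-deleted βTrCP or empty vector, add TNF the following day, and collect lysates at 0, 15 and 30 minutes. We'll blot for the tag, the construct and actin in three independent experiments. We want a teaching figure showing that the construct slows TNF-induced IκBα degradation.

Your design relies on a defective protein interrupting its normal counterpart's work, and such tools are dependable only for the substrates and readouts on which they've been established. Trouble comes when that trust is extended to something new. With Vpu, for instance, this construct can rescue one membrane target while leaving another βTrCP-dependent target fully inhibited, and nobody has settled why.

You aren't making that extension. Stabilisation of IκBα after TNF is the textbook use of F-box-deleted βTrCP, which binds the phosphorylated protein but cannot connect it to the rest of the ligase. You are also measuring that degradation directly.

Go ahead as planned. Normalise the tag to actin, express each time course relative to its own zero, and expect IκBα to decline with empty vector and persist with the construct.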